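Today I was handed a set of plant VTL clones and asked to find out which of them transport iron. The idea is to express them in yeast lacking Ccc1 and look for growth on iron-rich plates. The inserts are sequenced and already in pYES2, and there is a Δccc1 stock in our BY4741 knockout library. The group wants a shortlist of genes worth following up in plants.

Since a negative will probably get a gene dropped, I most need to guard against false negatives, and that makes the strain my first decision. The library stock is tempting, but BY4741 can show nothing for a VTL that gives visible rescue in DY150, which derives from W303. I could repeat the experiment with fresh transformants all month and never notice, because the background would stay the same.

So I will write today to ask for DY150 Δccc1 and its parent. If nobody can send them, I can knock out CCC1 in another W303 strain, but I would need to validate it before trusting it.

I want every control in that same background. That means the parent with empty vector, the mutant with empty vector and the mutant with Arabidopsis VIT1. I will also ask for a VTL that is known to rescue, since VIT1 could work under conditions that miss something weaker.

I will then spot fivefold dilutions of controls and candidates on uracil-free synthetic galactose plates, one set plain and one with 5 mM FeSO4. Everything must grow on the plain set. On iron, the empty-vector mutant must struggle while the positives grow, or I will adjust the concentration. Any candidate that reproducibly beats that mutant makes my shortlist, even if it trails the parent.

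For DY150 negatives, I will lower the iron and look at protein accumulation and localisation, remembering that they could still work in plants. For positives, I can claim support for iron leaving the cytosol, but nothing about its destination, metal specificity or location in the plant.

I should not oversell the strain effect, which is unexplained and rests on little evidence. I can check it by running our library strain in parallel. Any failure there goes down as inconclusive until I have the DY150 plate.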